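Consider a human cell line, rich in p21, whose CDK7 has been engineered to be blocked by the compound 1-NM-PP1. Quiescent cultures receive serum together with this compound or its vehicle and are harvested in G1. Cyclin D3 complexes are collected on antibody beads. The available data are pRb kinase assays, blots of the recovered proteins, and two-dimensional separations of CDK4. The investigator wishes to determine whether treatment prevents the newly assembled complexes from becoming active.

The natural first move is to measure phosphorylation and activity in the cyclin D3 precipitates and treat any decrease as a loss of activation. This approach is sound for the present experiment.

The case that calls for more caution is short treatment of p21-rich cells with palbociclib. That reversible CDK4 inhibitor should be lost during bead washing, and it appears to leave phosphorylated kinase in complexes lacking p21. Cyclin antibodies collect those complexes, so their precipitates can look unaffected even though pRb phosphorylation in the cell has fallen. Only the p21 precipitates show the decline.

Here the compound acts on CDK7, an upstream kinase on which CDK4 T172 phosphorylation depends. Blocking it lowers that phosphorylation in cyclin precipitates as well as in p21 precipitates. The deficit is a property of the recovered protein and persists after the compound has been rinsed away. The ordinary analysis therefore applies.

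1. Confirm that equal amounts of lysate protein were used, and quantify cyclin D3 and CDK4 on the beads. Their ratio indicates whether assembly has changed.
2. Locate the T172-phosphorylated form, the most acidic CDK4 spot. Calculate the phosphorylated fraction as this spot divided by total CDK4.
3. Measure substrate phosphorylation within the linear range of the reaction. Calculate specific activity as the background-corrected signal divided by recovered CDK4.
4. Express each treated value relative to its matched vehicle value, and repeat with separately grown cultures.
5. Present recovery beside the two normalized values, so that fewer complexes can be distinguished from less active ones.

A lower phosphorylated fraction and lower specific activity, with assembly preserved, mean that the complexes formed but their activation was impaired. If neither value changes, verify that the compound inhibited CDK7 in those cultures before drawing a conclusion. No additional p21 precipitation is needed to interpret a decrease.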